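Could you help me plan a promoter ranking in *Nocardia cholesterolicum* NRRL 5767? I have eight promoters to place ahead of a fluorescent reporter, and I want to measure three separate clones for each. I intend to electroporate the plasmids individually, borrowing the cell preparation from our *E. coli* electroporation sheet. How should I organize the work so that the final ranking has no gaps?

Your likeliest gap is a promoter with no clones, so replace the borrowed preparation first. An *E. coli* sheet will normally call for ice-cold washes, and your strain yields very few transformants when prepared that way. Used fresh after room-temperature washing, it yields many more. A matched test is still lacking, so part of that improvement might come from other handling differences.

1. Raise each 100 mL culture to about OD600 1.2 in brain heart infusion containing 1% glycine and 0.25% Tween 80.
2. Collect the cells at 2,400 × g and 15 °C for 10 minutes.
3. Keeping the solutions at room temperature, rinse three times with deionized water and once with 10% glycerol.
4. Suspend in 0.75 mL of 10% glycerol, chill, and electroporate without delay, including a no-DNA sample.

Budget several micrograms per plasmid and expect colonies in the tens. An empty plate says nothing about promoter strength, so repeat that transformation with fresh cells. Begin the fluorescence measurements when every promoter has three PCR-verified clones.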